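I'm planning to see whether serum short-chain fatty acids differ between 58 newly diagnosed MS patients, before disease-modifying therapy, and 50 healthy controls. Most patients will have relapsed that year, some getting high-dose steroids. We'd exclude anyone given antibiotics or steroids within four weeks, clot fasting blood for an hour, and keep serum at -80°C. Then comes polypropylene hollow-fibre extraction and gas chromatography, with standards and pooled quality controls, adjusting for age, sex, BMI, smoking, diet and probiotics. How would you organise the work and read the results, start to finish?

Your design should work. Collect matched morning samples, freeze promptly, and randomise blinded patients and controls across batches with internal standards, blanks and pooled controls. Prespecify acetate, propionate and butyrate, regress log concentrations on group and covariates, and report ratios with confidence intervals, correcting for multiple testing. Read differences as associations with early MS, since cause and consequence remain inseparable.

Could steroids outlast four weeks? Methylprednisolone clears within about two days, its metabolic effects generally fade within a couple of weeks, and circulating short-chain fatty acids turn over in minutes. Distortion would need a large, lasting gut change from a brief course, which seems unlikely. I'd keep your window.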